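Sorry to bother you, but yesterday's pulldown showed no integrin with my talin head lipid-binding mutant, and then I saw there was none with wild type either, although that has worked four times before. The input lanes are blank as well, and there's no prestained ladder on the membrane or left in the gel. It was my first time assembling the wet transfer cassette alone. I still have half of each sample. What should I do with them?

Keep them frozen for now, then rerun them once you've checked the transfer, because they are very likely fine. With the ladder missing from both gel and membrane, the best bet is that the transfer ran backwards and carried everything into the buffer. A reversed sandwich, cassette or pair of leads will do that, and it's a very common first-time slip. The blot says nothing about your pulldown or the mutant.

Before using the samples, run a spare gel with prestained ladder and some ordinary lysate. For the usual Bio-Rad style cassette, build on the black side in this order: sponge, filter paper, gel, membrane, filter paper, sponge. Roll out the bubbles, put the black side facing the black side of the holder, and check the leads at the power supply. In any system, the membrane belongs between the gel and the positive (red) electrode. If it is PVDF, wet it in methanol first and then in transfer buffer. Use the settings that worked before, typically 100 V for 60 to 90 minutes with cooling.

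For this test, put a second membrane on the other side of the gel and label both in pencil, so the ladder shows you which way the proteins went. If it leaves the gel but appears on neither, check the membrane wetting, make fresh buffer with your usual methanol content, and confirm the run time.

Once that works, warm the samples until any SDS precipitate dissolves, spin them briefly, and load the inputs and both pulldowns as before. Ask someone to glance over the cassette, and stain with Ponceau S before blocking to confirm that the inputs transferred and the talin baits are comparable. You can interpret the mutant once integrin appears in the inputs and the wild-type pulldown. If it appears only in the inputs, repeat the pulldown with fresh material.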